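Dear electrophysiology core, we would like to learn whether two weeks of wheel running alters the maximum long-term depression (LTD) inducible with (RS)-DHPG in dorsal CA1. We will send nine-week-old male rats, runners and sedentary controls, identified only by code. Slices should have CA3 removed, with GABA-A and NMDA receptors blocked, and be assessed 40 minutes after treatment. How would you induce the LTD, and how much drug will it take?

Dear colleagues, bias in accepting or rejecting slices is the obvious risk, but your coding keeps us blind.

Your question concerns an upper limit, and that governs the dose. A concentration known to saturate one kind of measurement may leave another still climbing. Two groups tested on that climb can differ simply because one responds to less drug, although both would reach the same limit.

This applies to the customary 100 µM DHPG. It nearly saturates receptor assays, yet produces only about half-maximal LTD in adult rat CA1, and nobody knows why. The EC50 is around 120 µM in dorsal slices, against 70 µM in ventral ones. At the customary dose we would understate your maximum, and might credit running with expanding plasticity when it had only shifted the curve leftwards.

If you can afford just one concentration, we will use 1 mM for ten minutes. We would prefer separate slices at vehicle, 10, 30, 100, 300 and 1,000 µM, plus 3 mM to verify the plateau, because the evidence behind these figures is thin. We would then compare fitted maxima and EC50 values separately, reporting a maximum only where the top two doses agree.

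Allow 3.7 mg per 20 mL at 1 mM and 11 mg at 3 mM, or about 16 mg per complete series. We will dissolve it freshly in saline and check the pH. Please add enough for high-dose controls with mGlu1 and mGlu5 both blocked, since selectivity at millimolar levels is untested.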